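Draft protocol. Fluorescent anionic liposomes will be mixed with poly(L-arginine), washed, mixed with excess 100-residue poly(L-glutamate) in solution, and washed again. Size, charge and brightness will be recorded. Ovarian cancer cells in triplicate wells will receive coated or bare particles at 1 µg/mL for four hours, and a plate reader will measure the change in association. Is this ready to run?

Comments. A polymer is being placed over particles that already bind cells, which can sometimes mask more binding than it adds. Densely end-grafted poly(L-glutamate) does this, giving about tenfold less association than bare liposomes in one ovarian cancer line, probably because the chains stand up as a hydrated brush.

That arrangement requires end anchors. These chains adsorb from solution onto a polycation, where they lie in loops and flat stretches. In the same line, this format raises association about tenfold. The draft already includes the bare comparison that will give the figure for your cells, so it needs no extra lipid or dose series.

1. Deposit the two layers in the stated order, and characterise the particles.
2. Incubate coated and bare liposomes at 1 µg/mL for four hours.
3. Wash the cells, read the plate and subtract autofluorescence.
4. Correct for brightness, and report association relative to bare liposomes.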